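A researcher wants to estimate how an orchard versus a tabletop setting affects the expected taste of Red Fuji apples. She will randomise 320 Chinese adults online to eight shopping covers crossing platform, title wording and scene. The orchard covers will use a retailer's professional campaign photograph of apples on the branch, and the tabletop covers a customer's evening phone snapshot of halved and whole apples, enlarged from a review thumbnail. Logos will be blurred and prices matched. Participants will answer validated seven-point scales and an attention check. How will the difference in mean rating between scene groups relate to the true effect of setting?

Randomised comparisons of this kind were built for stimuli that are alike except for the manipulated feature, such as one product with two labels. They rely on that likeness without testing it. Your title wording can meet the requirement, but the photographs do not. Every orchard cover carries professional lighting, composition and resolution, while every tabletop cover carries evening light and the blur of an enlarged thumbnail. Randomising participants balances the viewers but leaves those features tied to the scene.

The main risk is therefore that people are rating the picture. To matter, its effect need only be comparable with that of setting, plausibly a few tenths of a scale point. Online shoppers infer taste from colour, gloss and apparent firmness, which are exactly what dim light and enlargement degrade. As a rough estimate, this quality gap could be worth half a point or more. Crossing platform and title repeats the same contrast, and blurred logos, matched prices and validated scales leave it intact.

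The fruit also differs, since only the tabletop picture shows cut flesh. A fresh cut surface could suggest juiciness and offset some of the disadvantage, but in an evening snapshot it is more likely to look dull or browned. I would not expect it to cancel the quality gap.

The difference, orchard minus tabletop, will most likely overstate the orchard's true advantage, and could be clearly positive even if setting does nothing or slightly favours the table. These data cannot separate the two contributions, and adjusting for picture liking will not rescue them because setting itself affects liking. Before recruiting, she should produce several photographs per setting with comparable whole apples and matched lighting, framing and resolution, or place the same fruit against different backgrounds, and pretest them for technical quality.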